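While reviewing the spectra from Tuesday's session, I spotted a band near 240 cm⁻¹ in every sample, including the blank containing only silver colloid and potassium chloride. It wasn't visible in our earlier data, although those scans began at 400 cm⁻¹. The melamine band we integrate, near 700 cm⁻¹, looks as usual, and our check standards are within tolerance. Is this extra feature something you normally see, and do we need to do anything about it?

Yes, this is normal, and you don't need to change your method. A band near 240 cm⁻¹ is the familiar silver-chloride stretching vibration, which appears when chloride from your potassium chloride adsorbs on the silver particles. That is why the blank shows it too. It was almost certainly present in your earlier samples, just below the start of the scans.

It lies far from the melamine band near 700 cm⁻¹ and won't contribute to that integral. With your check standards within tolerance, there is no reason to repeat Tuesday's measurements.

If you keep the wider scan range, a few points are useful:

- Crop the spectra to your usual range before automatic baseline correction, since a strong band near the edge can pull the fit.
- Exclude it from any normalisation to total area or the tallest peak, so that results remain comparable with your earlier data.
- Treat its height in the blank as a rough indicator of consistent colloid and aggregation. I wouldn't adopt it as an internal standard without validation, because it also depends on chloride coverage, which other adsorbing species can change.

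Add a line to the method noting the assignment so that the next reviewer doesn't wonder about it, and carry on as usual. You can also go back to starting at 400 cm⁻¹ without losing anything the assay needs.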